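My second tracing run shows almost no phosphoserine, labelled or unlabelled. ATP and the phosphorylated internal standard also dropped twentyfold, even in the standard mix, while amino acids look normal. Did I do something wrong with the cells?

Your cells are very unlikely to be the problem, because the standard mix never touched them and it dropped too. Losing phosphorylated compounds while amino acids survive points to adsorption on metal in the LC flow path. Phosphates stick to exposed steel, especially after a new column, frit, needle or capillary is fitted, or after cleaning strips a conditioned surface. Ask what changed between runs, and keep your remaining extracts at -80°C meanwhile.

The next candidate is the mobile phase, since the wrong pH, old ammonium buffer or an omitted additive can smear or retain phosphates. After that comes poor negative mode performance, if you measure these compounds in negative mode and amino acids in positive. A degraded standard alone would not explain losing the cells' own ATP.

The quickest test is to infuse fresh ATP and phosphoserine directly into the source. A weak signal there calls for source cleaning and calibration. If it is healthy, remake the buffers and inject fresh standards, first through a PEEK union in place of the column and then through the column. Loss with the union implicates the injector or tubing, while loss only with the column implicates the column or guard. Tailing peaks that grow over repeated injections, with ATP hit harder than AMP, also suggest metal. Check the whole chromatogram in case the peaks have simply left their retention windows.

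For adsorption, passivate the LC with dilute phosphoric acid following the manufacturer's procedure, with the column removed and the mass spectrometer disconnected. Rinse thoroughly, then condition with several injections of pooled extract. About 5 micromolar medronic acid in the mobile phase often helps, and a PEEK-lined or other inert column is the fallback.

Once the standards return to near their first-run response, reinject your saved extracts. Don't try to rescue the current phosphoserine numbers by normalising, as the peaks are too weak, but the serine labelling should still be usable.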